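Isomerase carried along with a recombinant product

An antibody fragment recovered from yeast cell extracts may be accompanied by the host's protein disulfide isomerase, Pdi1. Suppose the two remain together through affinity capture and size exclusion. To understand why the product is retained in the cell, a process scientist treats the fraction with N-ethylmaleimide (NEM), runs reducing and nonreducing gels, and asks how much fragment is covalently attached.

Prepare a comparison complex in which the isomerase's resolving cysteine, the second of the active-site pair, is replaced by alanine. That residue can evade NEM in a folded complex and then release the partner during denaturation. Ordinary blocking may consequently reveal only a small part of the linkage, and stronger blocking does not help.

Alter each active site separately, retaining mutants whose adduct migrates like the original. If folding suffers, supply another isomerase that does not co-purify. Establish each preparation's molar ratio on a reducing gel. Next, incubate with 20 mM NEM (10 minutes, room temperature) and heat in nonreducing SDS buffer (95°C, 5 minutes). With equal loads, apparent linkage equals one minus the ratio of nonreduced to reduced fragment monomer.

Wild-type linkage well below association, together with a sharp rise in the mutant, suggests loss during unfolding. Present all three measurements, treating wild-type linkage as a floor and remembering that mutation can prolong short-lived bonds. This behavior is inferred from isomerase–oxidase complexes, so the comparison also tests whether it extends to antibody fragments.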